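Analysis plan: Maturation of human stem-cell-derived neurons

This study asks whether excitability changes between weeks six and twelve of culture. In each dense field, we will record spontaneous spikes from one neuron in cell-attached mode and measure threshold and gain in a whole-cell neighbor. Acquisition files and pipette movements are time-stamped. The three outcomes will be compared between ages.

The usual choice would be to analyze the earliest sweeps with stable input resistance. However, pipette approach and sealing can mechanically evoke a calcium wave that raises responding neighbors' excitability for minutes without altering resistance, even with bath-filled pipettes. Differences in its spread could masquerade as maturation.

At both ages, all analysis windows, including cell-attached counts, will therefore open 10 minutes after the latest seal or attempt. The expected 5-to-10-minute recovery comes from rat cultures, so pilot recordings will compare responding cells with their pre-approach values at 2, 5 and 10 minutes.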